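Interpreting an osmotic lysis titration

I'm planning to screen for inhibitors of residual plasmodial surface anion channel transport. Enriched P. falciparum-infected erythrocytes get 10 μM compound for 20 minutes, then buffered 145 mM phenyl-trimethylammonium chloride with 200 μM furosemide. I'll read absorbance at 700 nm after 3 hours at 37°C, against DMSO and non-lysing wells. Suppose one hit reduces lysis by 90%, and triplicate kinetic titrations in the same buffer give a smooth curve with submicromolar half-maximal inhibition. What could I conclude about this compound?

Infected cells lyse as phenyl-trimethylammonium chloride enters and water follows, which reduces light scattering at 700 nm. Furosemide blocks most channel activity but leaves a slower uptake of this solute at 37°C, and that is the residual transport you are measuring. Slower lysis therefore indicates slower entry, and reproducible kinetic titrations make a stray well or a fixed absorbance offset unlikely.

Could furosemide itself be producing the apparent hit? It is present at the same concentration in the DMSO wells, which still lyse, so the graded protection depends on your compound. A chemical interaction that merely used up furosemide would speed lysis. Cooperative binding at the channel is possible, but it would still be real inhibition of the flux that furosemide leaves open. That distinction concerns mechanism, including whether the compound works alone or with other blockers, which this screen does not set out to establish.

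You can conclude that you have a potent inhibitor of residual, furosemide-resistant transport, with submicromolar activity under these conditions and about 90% protection from lysis at 10 μM.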